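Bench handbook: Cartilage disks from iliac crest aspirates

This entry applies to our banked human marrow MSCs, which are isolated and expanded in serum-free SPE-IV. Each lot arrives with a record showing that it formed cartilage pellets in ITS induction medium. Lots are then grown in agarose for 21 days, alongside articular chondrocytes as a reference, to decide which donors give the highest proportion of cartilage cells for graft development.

1. **Reserve SPE-IV to make up 5% of every feed.** Plain pellet medium can let these MSCs die once embedded. The supplement maintains survival without preventing differentiation. Its active ingredient is unidentified, so ITS+ is not an established replacement.
2. Complete the medium with high-glucose DMEM, ITS (1%), sodium pyruvate (1 mM), ascorbate-2-phosphate (50 µg/mL), dexamethasone (100 nM) and penicillin/streptomycin (1%). Add BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL) to drive chondrogenesis.
3. Cast 100 µL disks of 2% low-melting agarose holding 9 million first-passage cells/mL. Replenish nutrients daily for three days, then at intervals of two to four days.
4. Near day 10, live/dead stain intact MSC disks fed with and without SPE-IV. Pellets and reference chondrocytes survive either way and give no warning. This also verifies the dose, which has support from only one laboratory.
5. Rank lots on day 21 by flow cytometry for intracellular procollagen IIB, the cartilage-specific isoform. Use a fixable viability dye after agarase digestion, because about half the freed cells may be dead.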